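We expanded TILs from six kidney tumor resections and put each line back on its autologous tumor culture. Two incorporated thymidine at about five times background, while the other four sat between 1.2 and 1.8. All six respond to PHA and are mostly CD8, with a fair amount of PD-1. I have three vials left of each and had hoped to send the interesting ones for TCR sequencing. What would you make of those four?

I wouldn't call them negative. Expanded, PD-1-positive CD8 TILs often recognize tumor without dividing, and bulk thymidine misses small reactive populations. PHA only shows that they can respond to a strong stimulus.

Thaw one vial each, including a responder, and rest for one to two days in low IL-2. Coculture overnight at 1:1 without IL-2, then measure CD137 on CD8 cells and supernatant IFN-gamma. Include TILs alone, anti-CD3 and HLA class I blockade. Pretreat the tumor with IFN-gamma for 48 hours, wash, and confirm HLA expression and tumor identity, since kidney cultures can be overgrown by normal cells.

Sort CD137-positive cells from that same experiment for paired TCR sequencing, which spares two vials. If a line stays negative, try uncultured tumor digest, if available, before dropping it.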